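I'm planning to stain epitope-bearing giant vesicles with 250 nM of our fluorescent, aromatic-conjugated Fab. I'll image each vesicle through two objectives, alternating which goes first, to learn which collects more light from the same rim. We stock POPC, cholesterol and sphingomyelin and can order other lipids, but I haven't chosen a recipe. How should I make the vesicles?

Your protein will meet far more carrier surface than target, and carriers often pick up protein through accumulated weak attractions. Cotton used to collect fish mucus lowers the measured levels of some proteins, probably in that way. Likewise, aromatic-conjugated Fabs can bind bare cholesterol-rich membranes without epitope, despite sparing antigen-negative cells. A specificity assay would call for about 3 mol% PEG2000-lipid to prevent it.

It may well happen in your chamber, but it misleads only if you attribute the brightness to recognition. You are viewing the same molecules through two lenses, and whatever holds them there is common to both images.

Electroform ordinary 2:2:1 POPC, cholesterol and sphingomyelin vesicles, adding one peptide per 250 lipids in the solvent. Leave them uncoated, and take the ratio of the two background-subtracted intensities for each rim.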